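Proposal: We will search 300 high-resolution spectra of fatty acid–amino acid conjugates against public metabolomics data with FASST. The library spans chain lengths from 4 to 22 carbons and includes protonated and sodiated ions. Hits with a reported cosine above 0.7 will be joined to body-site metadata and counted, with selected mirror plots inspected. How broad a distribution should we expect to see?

Review: The counts rely on a similarity calculated after the data have been simplified for speed. Such shortcuts can flatter a match, probably because contradictory detail is no longer there to lower the score. Since conjugates of one amino acid tend to share their main fragments, I would expect a misleadingly broad distribution. For libraries of this kind, totals can be around ten times too high, and some body sites may appear solely through poor matches.

Please describe FASST hits as candidates, and commit to rescoring every one against its raw spectrum before the metadata join. Inspecting selected plots cannot substitute for this. Use unfiltered peaks, a 0.02 Da tolerance, a cosine above 0.7 and initially three matched ions, reviewing two-ion sodium adducts manually. Report the fraction retained for each query, and show the body-site distribution before and after.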